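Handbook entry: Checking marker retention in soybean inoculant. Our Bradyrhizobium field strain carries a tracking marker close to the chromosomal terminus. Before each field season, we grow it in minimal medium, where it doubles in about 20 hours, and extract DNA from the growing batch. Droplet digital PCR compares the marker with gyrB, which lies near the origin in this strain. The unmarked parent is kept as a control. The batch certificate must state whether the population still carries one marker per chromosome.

The marker and gyrB sit at opposite ends of the replication path. In growing cells gyrB is copied first, so a fully marked batch can appear to have lost markers. Slow growth is no protection, because replication may be slow as well. An origin excess of about 1.5-fold would make complete retention look like two-thirds.

1. Use a single-copy reference within about 10 kb of the marker, outside the homology arms and absent from the delivery vector. This matters most, because neighboring loci are copied almost simultaneously.
2. Run marker and neighbor in one well. For each channel, calculate λ = −ln(negative droplets/total droplets), which allows for droplets holding several molecules. Enter λ_marker/λ_neighbor on the certificate.
3. Harvest replicate parent cultures at the same growth stage, and measure the native insertion site against the neighbor. Expect a value near 1, and use the scatter to set acceptance limits. Scarce template widens that scatter.
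4. Measure neighbor/gyrB in both parent and batch. Similarly low values point to chromosome position as the cause. The size of the effect is not well established for slow growers, and calculations using another species' fork speed can badly underestimate it.
5. If marker/gyrB is needed for the records, divide it by neighbor/gyrB from the same extract. Do not reuse last season's factor, because the bias may change between harvests.
6. Apply these controls to older cultures too, since age does not prove that replication has finished.
7. Pass batches whose marker/neighbor ratio falls within the limits. For reproducibly low values, screen colonies for marker loss. For high values, test for vector backbone and extra insertions. Confirm the locus by spanning PCR or sequencing, because a ratio alone does not establish its structure.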